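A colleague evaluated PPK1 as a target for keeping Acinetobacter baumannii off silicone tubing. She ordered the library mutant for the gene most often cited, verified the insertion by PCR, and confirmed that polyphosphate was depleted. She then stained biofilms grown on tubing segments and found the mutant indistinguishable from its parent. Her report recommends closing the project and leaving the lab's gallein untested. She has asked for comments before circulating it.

The measurements support a conclusion about one gene, but the recommendation covers a family. This organism has two PPK1s and a PPK2. Disrupting the familiar PPK1B lowers polyphosphate and spares biofilm. Disrupting PPK1A leaves polyphosphate near normal and reduces biofilm. She may have removed the wrong copy for this question.

The essential revision is to identify every copy by protein similarity, establish which one her mutant lacks, and assay biofilm in mutants of the others regardless of their polyphosphate levels. If none shows a defect, she should combine mutations. She should use translucent cells with matched passage histories throughout.

Gallein inhibits all three enzymes, so she should test it against vehicle in every strain. A dose range around 100 micromolar, with growth curves, is a reasonable start. She can then fit biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and decline no further, provided the stain could detect a decline.

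The evidence comes from one strain, and other laboratories' results are mixed. She should confirm the assignment by complementation, on her own tubing.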